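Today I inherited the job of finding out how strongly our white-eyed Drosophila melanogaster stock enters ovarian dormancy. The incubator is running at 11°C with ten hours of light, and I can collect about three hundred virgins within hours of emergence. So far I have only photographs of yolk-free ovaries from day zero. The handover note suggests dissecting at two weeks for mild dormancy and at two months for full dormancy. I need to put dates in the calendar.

I can't assume that longer cold means deeper arrest. Roughly half could have yolk at two weeks, and about half again by weeks six to nine as arrest fades unaided. Those two dates could look identical while hiding the dip near week three.

I'll take four vials of ten at weeks 0, 1, 2, 3, 4, 6 and 9, and plot the share with any chamber at least at stage 8. The dip will mark our deepest arrest. Three weeks is only a lightly supported guide, and this stock's dip may be shallower or fall elsewhere.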